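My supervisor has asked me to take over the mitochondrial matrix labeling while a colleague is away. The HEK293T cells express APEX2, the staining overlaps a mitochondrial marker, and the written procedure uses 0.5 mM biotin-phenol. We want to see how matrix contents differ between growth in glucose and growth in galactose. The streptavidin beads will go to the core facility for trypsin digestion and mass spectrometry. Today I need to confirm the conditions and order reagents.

I remember that 0.5 mM probe gives poor yields when the target is RNA, and that 5 mM biotin-aniline helps there. But these beads are headed for trypsin, so I am measuring proteins, exactly what the existing recipe was designed for. I will order biotin-phenol and use it as written: 0.5 mM for 30 minutes, followed by the standard minute of 1 mM peroxide. Then I will quench, lyse and enrich, with no-peroxide controls for both media. I see no reason to change the probe or its dose.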